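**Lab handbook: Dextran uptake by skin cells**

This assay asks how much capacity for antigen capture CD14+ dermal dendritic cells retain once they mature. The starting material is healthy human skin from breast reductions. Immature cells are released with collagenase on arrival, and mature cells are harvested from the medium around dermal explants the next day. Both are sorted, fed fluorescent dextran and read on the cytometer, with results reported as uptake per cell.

1. Test your type IV collagenase on the panel's markers, because cleaved antigens misplace cells.
2. Select live, single CD45+HLA-DR+ events lacking CD3, CD19, XCR1 and autofluorescence. This removes lymphocytes, cDC1 and autofluorescent macrophages.
3. **Sort CD14+CD1c+ cells for both arms.** This step matters most. The digest also contains CD14+CD1c− macrophages, which rarely leave explants. With CD14 alone, their uptake is credited to immature dendritic cells, and their absence next day looks like a maturation effect.
4. Draw each arm's boundaries from its own fluorescence-minus-one controls. Accept weak CD1c positives, as staining fades a little overnight.
5. Assay the digest's CD14+CD1c− fraction separately to learn what macrophages contribute.
6. Count a trial sort before planning wells, because double positives are scarce.
7. Read CD80 and CD86 to verify maturation. Do not gate on them or on lectins, which also shift.
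8. Validate the split locally, since reports from other groups conflict. Digest used explants to find the retained CD1c− cells, and culture fresh ones for 24 hours to exclude CD1c gain.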